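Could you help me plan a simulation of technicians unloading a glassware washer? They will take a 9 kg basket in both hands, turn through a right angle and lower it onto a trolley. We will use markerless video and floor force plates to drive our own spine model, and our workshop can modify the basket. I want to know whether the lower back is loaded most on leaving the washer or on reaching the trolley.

The usual approach gives each hand half the basket's mass, and its flaw is that it can distort exactly the peaks you want to rank. In symmetric, paced 15 kg lifts in the OpenSim lifting full-body model, it raises most pickup and placement peaks by up to about a quarter, by different amounts at different heights, and shifts their timing. It probably does so by loading the hands fully while a surface still takes some weight. Your turn, load and model fall outside those conditions, and results differ between labs, so treat this as a reason to check and do not borrow the percentage.

1. Have the workshop mount a six-axis load cell in each handle. This matters most. Synchronise the cells with the force plates and video, and track the basket as well as the body.
2. Express each handle's force, moment and application point in laboratory coordinates. Apply these to the hands as external loads, and omit the basket's mass.
3. Locate pickup and placement from basket height, bearing in mind that first movement need not mean full hand support. Split handling into quarters and extract the early and late L5/S1 peaks separately.
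4. Rerun a few trials with F = −(m/2)(a − g) at each hand, where m is basket mass, a is hand acceleration and g is the gravity vector. Plot L5/S1 force with the vertical pelvis residual, the artificial force needed to balance the model, marking contact with washer and trolley. Flag any peak where the residual passes 5% of peak net external force.
5. Compare both peaks with their measured-force versions, even if unflagged. A small vertical residual says nothing about hand moments or horizontal forces, which may matter in a turn.
6. Report maximum and root-mean-square residuals, since averaging can conceal a spike.

Decide between washer and trolley using the simulations driven by the measured handle loads.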